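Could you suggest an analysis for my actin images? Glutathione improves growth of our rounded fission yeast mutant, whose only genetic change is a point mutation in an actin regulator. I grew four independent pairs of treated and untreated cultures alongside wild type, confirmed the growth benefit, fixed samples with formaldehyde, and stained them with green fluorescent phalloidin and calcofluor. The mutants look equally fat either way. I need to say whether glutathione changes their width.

Blaming the actin label would be a mistake here. A reporter expressed during growth, such as Lifeact-GFP, can partly correct shape and hide a treatment's effect. Your phalloidin arrived after fixation, so it could not influence how the cells grew. Proceed normally. Measure width at the septum, subtract the treated mean from the untreated mean within each pair, and report the average with its 95% confidence interval. If that interval includes zero and excludes meaningful narrowing, conclude that glutathione improves growth without measurably correcting width under these conditions.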